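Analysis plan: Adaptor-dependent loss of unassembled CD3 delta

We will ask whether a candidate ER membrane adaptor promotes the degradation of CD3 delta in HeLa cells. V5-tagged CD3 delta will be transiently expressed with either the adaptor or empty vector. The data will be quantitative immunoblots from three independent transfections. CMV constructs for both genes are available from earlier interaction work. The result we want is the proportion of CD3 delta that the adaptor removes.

Substrate expression will be fixed before any adaptor effect is estimated. CD3 delta will be recloned under SFFV U3, while the adaptor retains CMV. Using CMV for both could greatly understate removal, probably by exceeding endogenous degradation capacity that additional adaptor cannot expand.

The endpoint is F = (CD3 delta with adaptor / without) ÷ (control with adaptor / without). The control is an unrelated V5 protein in a matching vector, and the proportion lost is 1 − F.

Stage one will span 50 to 500 ng of substrate plasmid per well in six-well plates, at constant adaptor and total DNA. We will adopt the lowest reliably measured level in the range where F stops declining as substrate is reduced.

Stage two will vary the adaptor at that level, avoiding excess that could obscure selectivity. A claim of degradation will require a chase. A claim of resistance will require that a known sensitive substrate responds.

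Because support for the promoter choice is narrow and qualitative, we will run the CMV substrate alongside and accept its data if its F lies on the same plateau.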